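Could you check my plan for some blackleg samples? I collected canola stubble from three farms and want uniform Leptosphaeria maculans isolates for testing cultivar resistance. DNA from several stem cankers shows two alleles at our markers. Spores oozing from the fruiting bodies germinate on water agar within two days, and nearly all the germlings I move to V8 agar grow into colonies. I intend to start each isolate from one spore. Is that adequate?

Yes, go ahead with single spores. That approach becomes a bottleneck with clubroot, whose pathogen grows only in living roots and seldom establishes from one resting spore. There, it pays to use all the spores in one washed host cell and then verify purity. Your fungus grows readily from individual spores on agar, so you have no establishment problem to solve.

Suspend the ooze from one fruiting body in sterile water and spread it thinly on water agar. Once germination begins, use a microscope to find a germling well clear of its neighbours, and check that it comes from just one spore. Cut it out with a sterile needle and transfer it to its own V8 plate. Repeat the isolation if the colony forms sectors or your markers still show both alleles.

Take several isolates from different stems on each farm, because one genotype cannot describe a field. Store a stock of each early, then run your normal cotyledon tests with a susceptible control and lines carrying known resistance genes.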